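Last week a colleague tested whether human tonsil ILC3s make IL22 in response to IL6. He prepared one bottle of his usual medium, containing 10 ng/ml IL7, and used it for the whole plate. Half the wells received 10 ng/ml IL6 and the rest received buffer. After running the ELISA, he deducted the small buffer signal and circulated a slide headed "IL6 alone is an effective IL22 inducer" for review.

Wash the IL7 out and repeat the stimulation with and without it. No well on this plate received IL6 alone. IL7 can magnify a weak IL6 response while doing little by itself, so neither the shared bottle nor the low buffer signal excludes its involvement. This behavior is known from just one mouse line and needs testing in tonsil cells.

In each arm, he should run buffer, IL6 at 1, 10 and 50 ng/ml, and 10 ng/ml IL23 as a positive control. If ILC3s are scarce, he should sacrifice extra doses and keep both arms at a submaximal one. After 24 hours, he should calculate the rise over buffer in each arm. The rise with IL7 minus the rise without it estimates the interaction, which should hold across donors. An early negative leaves later enhancement possible.

He also needs live counts, the same calculation per living cell, and an intact IL23 response, since starved cells could produce the same gap. If they cannot tolerate withdrawal, he should shorten the assay or retain minimal IL7 and say so. For now, the heading should read "IL6 raises IL22 in IL7-containing medium."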